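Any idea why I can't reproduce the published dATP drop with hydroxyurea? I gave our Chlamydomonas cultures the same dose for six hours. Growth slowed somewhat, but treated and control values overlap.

My best bet is that the dose only partly inhibits ribonucleotide reductase in your cultures, and that six hours misses an early dip. Cells can compensate by making more enzyme and slowing DNA synthesis, which lets dATP recover even while growth suffers. If the published dose came from another organism, it may not transfer to Chlamydomonas. Even within the species, strain, density and medium can matter. Make the hydroxyurea fresh, since it deteriorates in solution and in damp powder.

The next possibility is that few of your cells were replicating. Chlamydomonas spends a long time in G1 and, under a light and dark cycle, replicates around the start of darkness. A daytime treatment may therefore compare two low baseline pools. Match the paper's lighting and harvest time, or synchronize the cultures and treat just as they enter the division phase.

The measurement could also be hiding a drop. Values near the blank will overlap whatever the biology, and some polymerase assays mistake abundant ATP for dATP. Check that the control signal is well above background, halves on twofold dilution and rises appropriately with a dATP spike. Harvest quickly and quench immediately, because pools can change in a dark, oxygen-starved pellet. Arrested cells also keep enlarging, so dATP per cell can conceal a lower concentration. Compare it per total cell volume or protein too.

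For the next attempt, use untreated cultures, the published dose and about three and ten times that dose, sampling at 30 minutes, two hours and six hours with matched controls. Follow cell counts through the next division and check viability, since optical density mostly reports biomass. An early dip with recovery points to timing, while a drop only at higher doses points to insufficient inhibition. If division stops but dATP still looks flat, have a few extracts measured by LC-MS, and include hydroxyurea-treated mammalian cells, if available, as a positive control.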